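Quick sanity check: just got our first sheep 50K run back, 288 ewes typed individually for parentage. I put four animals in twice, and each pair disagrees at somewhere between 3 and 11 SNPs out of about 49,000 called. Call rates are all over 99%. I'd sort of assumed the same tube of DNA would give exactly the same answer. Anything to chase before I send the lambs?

No, there's nothing to chase, so send the lambs. Your pairs agree at about 99.98% of SNPs or better, which is normal for a good array run. Genotypes are called from fluorescence, so a few borderline signals land differently even with the same tube of DNA.

Just make sure your parentage analysis tolerates a few mismatches. A true parent and lamb will typically be opposite homozygotes at a handful to a few dozen SNPs, whereas an unrelated candidate will conflict at thousands. A cutoff of around 0.5 to 1% usually works well, using autosomal SNPs with call rates above 95% and minor allele frequencies above 0.05.

Include every possible sire if the rams aren't typed yet, and ask for the same chip and allele coding as the ewes so that the files merge cleanly.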